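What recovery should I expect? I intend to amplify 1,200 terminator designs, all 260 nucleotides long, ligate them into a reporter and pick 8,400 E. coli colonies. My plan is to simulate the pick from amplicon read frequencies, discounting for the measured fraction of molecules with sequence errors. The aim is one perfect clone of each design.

Synthesis errors are the usual worry, but your simulation already allows for them.

It does assume that proportions survive a further round of copying and recovery. Sequences often differ in how well they come through, leaving some scarce however much you sample. In transposon mapping, one end of an insertion can be nearly invisible despite deep sequencing, probably owing to local sequence. Your untested stage is cloning, so you risk counting on terminators that hardly reach the plates.

Expect the simulation to be a best case, possibly 10 to 45 percentage points high, and provisionally allow for about 600 designs. Cloning can heavily skew balanced pools of equal length, and the cause is unknown. For a real forecast, scrape far more than 8,400 colonies from parallel plates, sequence their plasmids with minimal amplification, and simulate from those frequencies. Resynthesise the depleted designs, because additional picking will recover very few.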